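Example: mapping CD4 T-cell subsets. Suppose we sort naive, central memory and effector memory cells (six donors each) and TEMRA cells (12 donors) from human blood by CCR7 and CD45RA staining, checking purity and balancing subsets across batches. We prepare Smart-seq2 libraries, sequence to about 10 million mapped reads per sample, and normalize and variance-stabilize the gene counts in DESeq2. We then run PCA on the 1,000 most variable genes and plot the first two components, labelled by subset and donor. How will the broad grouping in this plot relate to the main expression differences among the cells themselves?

Your plot will be driven by whichever coordinated expression programmes carry the most variance. Naive and effector cells differ in hundreds of genes, often by fourfold or more, whereas donor differences in most genes are roughly twofold or less. At 10 million reads, a transcript at 10 counts per million yields about 100 reads, or 10% counting noise, so depth is ample.

The 1,000-gene cutoff could matter if it excluded a major programme or favoured donor-specific genes. However, ranking by stabilized variance keeps the very genes that contribute most to PCA. A dozen or so sex-linked genes and some variable HLA genes are unlikely to outweigh hundreds of differentiation genes. Using 500 or 5,000 genes should shift the percentages of variance and some positions while preserving the broad arrangement.

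TEMRA cells supply 12 of your 30 samples, so they get extra weight, and their cytotoxic programme can vary considerably between donors. That may rotate the axes or spread out the TEMRA points, but it reflects real biology, and twofold weighting will not erase the contrast with naive cells.

The broad grouping should therefore faithfully reflect the main expression differences among the sorted populations. Expect the first component to run from naive through central memory to effector memory and TEMRA, with CCR7, SELL and LEF1 opposing GZMB, PRF1 and NKG7. Effector memory and TEMRA may overlap, and donor effects should be secondary. Each point is a population average, so a TEMRA sample's position may reflect its proportion of cytotoxic cells.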